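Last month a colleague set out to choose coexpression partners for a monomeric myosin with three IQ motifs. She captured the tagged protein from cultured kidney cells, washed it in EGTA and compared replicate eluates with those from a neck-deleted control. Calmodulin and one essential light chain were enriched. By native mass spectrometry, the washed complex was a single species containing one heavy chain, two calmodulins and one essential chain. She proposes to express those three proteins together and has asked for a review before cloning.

Her proposal is sound. A washed pulldown misleads when a tight chain remains and a faster-dissociating one, often calcium-free calmodulin, leaves its sites empty. Here the complex was weighed after washing and carries three chains on three motifs. Calmodulin plainly survived, and no site is left for a lost partner. A second pulldown in calcium and a search for missing chains by titration would not change what she should clone.

She can proceed in the ordinary way.

1. She should identify the essential-chain isoform from its unique peptides in the existing data, so that she clones the one she recovered.

2. She should coexpress that isoform and calmodulin with the tagged heavy chain, starting with a small culture to confirm that all three are made and that the heavy chain is soluble.

3. She should purify the complex by its tag in the EGTA buffer that already preserved it, then use size exclusion to remove aggregates and unbound chains.

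4. She should run the peak on a gel beside purified samples of both light chains and repeat her mass measurement as routine batch control. The recombinant complex should match the one from kidney cells.

5. She should confirm activity with the laboratory's normal calcium-free gliding assay, recording the buffer, temperature, speed and proportion of filaments moving.

In the write-up, she can state that this myosin purifies from these cells with two calmodulins and one essential chain, and that their association depends on the neck, as her deletion control shows. The data do not say which motif holds the essential chain, so any drawing should leave the order unspecified. They also apply to the cell type she used, since other tissues may supply different chains. Neither limit affects her choice of expression partners, and cloning can start now.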